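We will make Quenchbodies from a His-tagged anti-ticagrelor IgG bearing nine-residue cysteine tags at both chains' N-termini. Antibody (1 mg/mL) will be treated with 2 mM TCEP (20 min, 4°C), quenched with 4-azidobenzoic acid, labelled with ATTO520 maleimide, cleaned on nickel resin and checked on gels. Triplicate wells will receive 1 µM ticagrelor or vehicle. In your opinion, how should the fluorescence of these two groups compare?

Your readout depends on dyes at the N-termini being quenched by nearby tryptophans in the variable domains and, with both chains labelled, by stacking against each other. Ticagrelor binding stabilises the paired variable domains and tends to displace the dyes into solution, where they are brighter. ATTO520 is readily quenched by tryptophan, so it suits this design.

One concern is that reduction or labelling could spoil the binding site. However, the disulfides that hold the variable domains in shape are buried and should largely survive 20 minutes of TCEP at 4°C. The dyes sit on flexible tags, and their reversible contact with the antibody is the basis of the sensor. You also have plenty of margin: if the starting affinity is nanomolar, as is typical, even weakening it to 100 nM would leave about 90% of sites occupied at 1 µM drug, provided the probe is at the usual low nanomolar concentration. Damage severe enough to abolish the response is unlikely.

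The more likely side effect is that TCEP, at roughly 300-fold excess over your 7 µM antibody, opens some hinge and other interchain disulfides. The chains should stay together through noncovalent contacts, but dye attached at those positions will fluoresce whether or not drug is bound. That would shrink the fold change without reversing it. Any free dye would do the same, though your nickel cleanup should remove most of it and a fluorescence scan of the gel will show what remains.

I expect the ticagrelor wells to be brighter than the vehicle wells, with 1 µM giving a response at or near the plateau once binding has settled. The size depends on this antibody's tryptophans and the labelling achieved, so my rough expectation is a rise of some tens of percent to a few-fold. The preparation and comparison are reasonable as planned.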